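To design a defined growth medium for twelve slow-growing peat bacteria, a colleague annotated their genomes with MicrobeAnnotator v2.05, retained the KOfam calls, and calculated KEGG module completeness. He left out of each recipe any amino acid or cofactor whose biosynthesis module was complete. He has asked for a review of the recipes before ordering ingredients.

First discard calls to KOfam profiles that have no bit score threshold, then recompute the modules. MicrobeAnnotator passes even worthless matches to these profiles, so the recipes may omit nutrients the bacteria cannot make. Readmit a call only if it equals or beats the lowest-scoring sequence used to build the profile. Until then, supply the affected nutrient.

Some apparent requirements may also be false. Give an unannotated protein a function when all its raw hits reaching half their thresholds, with e-values no greater than 1e-5, identify one KEGG Ortholog. Revise the recipes afterward.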